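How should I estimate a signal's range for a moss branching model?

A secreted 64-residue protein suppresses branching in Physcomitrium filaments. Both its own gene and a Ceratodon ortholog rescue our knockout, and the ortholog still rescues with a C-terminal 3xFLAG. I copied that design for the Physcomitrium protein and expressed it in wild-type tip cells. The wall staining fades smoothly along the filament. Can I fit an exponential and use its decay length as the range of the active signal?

**Best answer:** First test that exact fusion in the knockout, because your gradient could consist of inactive protein. Two small orthologs can do the same job while only one survives a given tag, and arrival in the wall does not demonstrate activity. Nobody has a reliable failure rate, so you have to check.

Build a shorter tag and a second insertion site now, and keep the Ceratodon fusion growing. With p as the fraction of untagged lines that rescue, test ln(0.05)/ln(1 − p) lines each, rounded up, for a 95% chance of catching an equally active fusion. Count branches against wild type, knockout and untagged complement. Drop any design that several lines secrete intact without rescue.

Fit your curve using a fusion that passes. If only the Ceratodon version does, enter its decay length as a surrogate estimate. Also blot wall, medium and cell fractions for the untagged native protein, with compartment markers and a leakage control. That checks the compartment but not the distance, so try a range of lengths in the model.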